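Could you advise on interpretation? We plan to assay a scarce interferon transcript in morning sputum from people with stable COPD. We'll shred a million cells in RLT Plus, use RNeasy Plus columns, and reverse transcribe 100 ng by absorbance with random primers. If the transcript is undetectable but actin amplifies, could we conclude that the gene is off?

Your purification must work on cells of very different toughness, and success with accessible material says little about the rest. In whole mouse embryos, RNA probes can stain limbs yet miss faint expression in the dense jaw, possibly through poor penetration.

Here, bacteria probably survive lysis and shield their DNA from the eliminator column. That DNA inflates absorbance, so you add too little RNA. Abundant actin could still amplify while a scarce transcript vanishes, so you couldn't call the gene off.

Homogenising the human cells isn't enough, and repeated DNase degrades RNA. Vortex in RLT Plus for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, spin at 12,000 × g for 1 minute, and load the supernatant onto the eliminator. Before interpreting negatives, confirm that universal bacterial PCR on RNA without reverse transcription gives no band.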